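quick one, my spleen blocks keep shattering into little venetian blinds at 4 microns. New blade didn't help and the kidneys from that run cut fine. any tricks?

Soak the blocks. Spleen is full of blood and turns dry and brittle on a schedule that suits kidney, so this is most likely chatter from over-dehydration. Face the block, then put it face down on wet ice for 15 to 30 minutes. Blot it and cut with slow, even strokes. The soak only penetrates a little way, so discard the first section or two, collect the next few and soak again when the lines return. Avoid the freezer or freeze spray, since very cold, dry spleen cracks more.

If that isn't enough, give the face a minute or two in lukewarm water before icing, or try 5 to 10 minutes in about 1% ammonia water, which works well on bloody tissue. Rinse and chill before cutting. Diluted fabric softener or 10% glycerol is another option, but stick to clean water if the sections are for RNA work. A damp tissue held against the face for a few seconds between sections often keeps a ribbon going, and 3 microns is worth trying too.

Rough trimming can also leave cracks beneath the surface. Face in steps of 10 microns or less, then polish with a dozen or so turns at 4 microns before soaking.

The good kidneys make the microtome a less likely culprit, but hard tissue can expose slight looseness. If soaking makes no difference at all, or the lines continue through the surrounding wax, tighten the block and blade clamps, retract the specimen arm and check the clearance angle against the holder's recommendation. Re-embed any block that moves in its cassette.

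For the next batch, fix thoroughly, about 24 hours in formalin, and give the spleens a shorter processing run. For mouse spleen, 20 to 30 minutes per station is a reasonable start, with particular care to limit absolute alcohol, xylene and hot wax. Use charged slides for the current blocks, as soaked sections can lift during staining.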